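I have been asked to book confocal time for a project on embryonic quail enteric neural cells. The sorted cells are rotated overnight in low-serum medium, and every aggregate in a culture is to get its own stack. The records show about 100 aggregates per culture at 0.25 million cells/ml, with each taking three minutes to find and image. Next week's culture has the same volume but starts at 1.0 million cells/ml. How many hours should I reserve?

My first thought is 400 aggregates and twenty hours. But that assumes each aggregate holds as many cells as before. Their growth is self-limiting, yet that does not fix their size: above about half a million cells per ml, I should expect smaller ones. The cells barely divide, so I am sharing four times the material among smaller packages.

I need to multiply the old count by the density ratio, by the new-to-old ratio of incorporated fractions, and by mean(old diameter³)/mean(new diameter³). Supposing equal incorporation and diameters a quarter smaller, I get 100 × 4/0.75³, or roughly 950 aggregates. At three minutes each, that is about 47 hours. Shallower stacks would save some time, but I would still have to locate every aggregate.

That quarter is my guess, and the rise in number is poorly quantified. Before booking, I will pilot both densities for 18 hours with matched rotation and sorting gates, tile the entire samples under 20× phase contrast and time a few stacks. I will tally tiny clusters separately, then book from the measured count and time per aggregate.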